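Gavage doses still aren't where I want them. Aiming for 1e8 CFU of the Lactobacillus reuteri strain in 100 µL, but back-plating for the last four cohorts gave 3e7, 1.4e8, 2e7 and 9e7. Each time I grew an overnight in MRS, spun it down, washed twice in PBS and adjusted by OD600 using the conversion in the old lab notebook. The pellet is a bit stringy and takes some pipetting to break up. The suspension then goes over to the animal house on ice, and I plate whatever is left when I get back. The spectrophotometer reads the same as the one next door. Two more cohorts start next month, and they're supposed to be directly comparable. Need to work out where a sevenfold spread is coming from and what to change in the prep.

My best bet is clumping. A stringy pellet suggests aggregation or exopolysaccharide, which makes the OD unreliable and lets many cells plate as one colony, so some of the spread may be in the count rather than the dose. Next is the state of the overnight, since OD includes cells that have died in acidified MRS. Third is variable time on ice, with settling in the leftovers. The old conversion could shift every dose, but wouldn't explain sevenfold scatter.

One mock run should separate these. I'll prepare three independent cultures, check them under phase contrast, and plate triplicate dilution series before and after a minute of vortexing, then again after my longest usual trip time. Scattered replicates or a jump after vortexing would mean clumps, differences between well dispersed cultures would implicate growth state, and a fall on ice would mean the hold.

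For the prep, I'll dilute a fresh overnight 1:100 into warm MRS and harvest at a fixed late exponential OD, using one medium lot. I'll spin gently, about 3,000 g for 10 minutes, and break up the pellet in a small volume before topping up, with a few passes through a blunt 25 gauge needle if needed. Then I'll read dilutions at OD 0.1 to 0.5 and make my own conversion for 1e9 CFU/mL. I'll keep the hold under an hour, remix before each mouse, and plate before leaving and on return, using a separate aliquot that makes the trip.

Since next month's cohorts must match, the safest route is one batch frozen at minus 80°C in single-use aliquots with 15% glycerol. I'll titer three thawed vials through the full dosing routine, accept agreement within twofold, and give controls the same vehicle. If the experiment needs freshly grown cells, I'll use those vials as identical starters instead. Either way, I'll record the measured dose for each cohort.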